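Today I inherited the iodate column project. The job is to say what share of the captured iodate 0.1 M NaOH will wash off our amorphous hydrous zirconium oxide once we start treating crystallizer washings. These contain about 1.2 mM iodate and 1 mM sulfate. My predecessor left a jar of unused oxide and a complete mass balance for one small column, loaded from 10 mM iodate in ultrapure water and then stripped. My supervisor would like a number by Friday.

I cannot borrow that mass balance, because how much iodate stays stuck depends on the solution it was loaded from. Concentrated pure iodate leaves a stubborn remainder, whereas weaker feed with sulfate usually leaves hardly any. Sulfate blocking the irreversible sites is plausible, though dilution could also explain it. I will therefore pack unused oxide and run the washings, at their own pH, until the effluent steadies at feed concentration. After a brief rinse and an exhaustive NaOH strip, I will report moles released over moles bound, noting that first cycles can read low.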